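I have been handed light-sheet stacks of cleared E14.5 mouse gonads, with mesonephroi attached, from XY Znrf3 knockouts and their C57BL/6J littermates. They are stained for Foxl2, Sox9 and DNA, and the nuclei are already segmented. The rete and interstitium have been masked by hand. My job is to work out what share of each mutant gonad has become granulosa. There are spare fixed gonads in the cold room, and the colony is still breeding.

I could just total the Foxl2-positive, Sox9-negative nuclei, but what else would that collect? In this mutant, supporting-like cells (SLCs) expand greatly and switch on ovarian genes, including Foxl2. Their marker, Pax8, reaches into the ovarian poles, so the rete mask probably leaves many behind. Imaging the whole organ cannot correct a wrong label. I need those spare gonads.

First I'll stain Foxl2, Sox9 and Pax8 together, with Nr5a1 to outline gonadal somatic tissue. Mesonephric tubules will show that the Pax8 antibody works, but my cutoff must come from negative-control background. This matters most, because the SLCs richest in Foxl2 have the least Pax8.

Next I'll tally each pole, the centre and the mesonephric border separately. Foxl2 without Sox9 or Pax8 means candidate granulosa, Foxl2 with Pax8 means possible SLC, and Foxl2 with Sox9 but no Pax8 means mixed.

Then I'll calculate 100 × candidates / gonadal somatic cells, and repeat with all Foxl2-positive, Sox9-negative nuclei. The gap shows ambiguity. I can't treat it as bounds, since Pax8 occurs outside SLCs, and faint SLCs or precursors can pass as candidates. I'll also section a few gonads for Sox9/Fst, because SOX9 and FOXL2 proteins seldom coexist even in mixed cells.

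This staining scheme is unvalidated and the size of the overcount is unknown, so my figure stays provisional. Real proportions need single-cell RNA sequencing of individual gonads, clustered with XX and XY controls of the same stage and strain, counting granulosa cells, SLCs and precursors separately.

To grade differentiation, I'd rank genes by ROC area for wild-type granulosa versus other XX cells, adding them to a generalised linear model while cross-validation improves (roughly 25–50 genes). I'd repeat for Sertoli cells among XY cells and plot both scores by cluster, since SLCs can score as granulosa too. Wild-type testes should show almost no mixed cells.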